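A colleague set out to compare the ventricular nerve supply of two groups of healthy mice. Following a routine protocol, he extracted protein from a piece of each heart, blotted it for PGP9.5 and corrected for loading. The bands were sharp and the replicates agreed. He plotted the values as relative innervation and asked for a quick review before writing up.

These values mainly reflect heart muscle. Cardiomyocytes contain PGP9.5, also called UCHL1, and so outweigh nerves that they contribute perhaps three quarters of the band without any injury. They also cause its climb following infarction. The exact proportion is poorly established, though knockout tissue lacking the protein only in myocytes can test it. To compare innervation, he needs sections from equivalent sites, stained for PGP9.5, a myocyte marker and an independent nerve marker. He should count only fiber-shaped staining outside muscle cells, divide its area by myocardial area, and average for each heart.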